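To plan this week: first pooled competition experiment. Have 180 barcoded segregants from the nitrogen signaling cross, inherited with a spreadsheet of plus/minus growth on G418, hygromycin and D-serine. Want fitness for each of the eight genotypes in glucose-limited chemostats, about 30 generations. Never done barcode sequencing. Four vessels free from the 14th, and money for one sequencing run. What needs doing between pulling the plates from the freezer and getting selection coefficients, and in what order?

Start by verifying the genotypes, especially the D-serine calls. These can be wrong even when they split 50:50, and nitrogen signaling mutations may alter D-serine uptake. Miscalls would blur your fitness differences, and barcode reads won't identify the true genotypes. This week, revive the strains, streak for single colonies and PCR the deletion and wild-type alleles alongside the parents. Type the D-serine locus in all 180 and the antibiotic loci in about 30 spanning the genotypes, extending to everyone if you confirm errors. Confirm that each strain has a known, unique barcode, Sanger sequencing if necessary. Order indexed primers and test the library PCR now.

Next, grow the strains separately, pool equal ODs and freeze aliquots in 15% glycerol. Use one mating type if numbers allow, since mixed types can mate, and check for auxotrophies and flocculation.

On the 14th, inoculate all four vessels as replicates in medium with about 0.08% glucose at 30 °C. After batch growth, start the pumps at 0.17 per hour, giving 30 generations in about five days. Sample the inoculum, then every three to five generations, freezing duplicate pellets of about 100 million cells and recording the actual flow.

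Extract DNA and amplify barcodes with as few cycles as practical, keeping PCR setup away from products. Sequence everything together, aiming for at least 200,000 reads per sample, and ask the facility about PhiX for low-diversity libraries.

Finally, regress each barcode's log ratio to the wild-type class against generations, omitting the batch phase. The natural-log slope is its selection coefficient. Average by corrected genotype, treating segregants as replicates, and inspect late takeoffs, which suggest new adaptive mutations.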